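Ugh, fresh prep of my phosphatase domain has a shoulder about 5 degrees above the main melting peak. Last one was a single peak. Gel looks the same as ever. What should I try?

My best bet is that part of this prep has something stabilising bound, most likely phosphate or another oxyanion in the active site, which a gel wouldn't show. Melt it as it is, after thorough dialysis into fresh phosphate-free buffer, and with 10 mM phosphate at matched pH, alongside the old prep if any remains. If dialysis removes the shoulder and phosphate moves the main peak up towards it, that's very likely your answer.

If yours is a metal-dependent phosphatase, partial metal occupancy is just as likely. Add wells with 1 mM of the appropriate metal and, separately, 1 mM EDTA. If metal gives a single upper peak, include it in your purification buffers. Run the EDTA well even if yours needs no metal, since stray zinc or similar might be stabilising part of the prep. If the shoulder goes, confirm by comparing Chelex-treated and untreated aliquots.

Next would be an oligomer or an oxidised population. Run a nonreducing gel, since a reducing one hides disulfides, and repeat the melt after 30 minutes with 5 mM fresh DTT. If that fixes it, keep fresh reductant in throughout. Otherwise, run gel filtration and melt the fractions separately, keeping those with a single transition.

Should the shoulder survive all that, get an intact mass to look for a modification or small clip. With the right mass and normal specific activity, I'd use the prep for routine assays, but hold off on binding measurements.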